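You might look at two heart cell cultures, electrically driven at the same rhythm, and declare them alike because their electrical beats last equally long. You could be wrong. Left to beat freely they may differ, and the imposed stimulus probably cuts short the voltage drift that separates them.

You might also watch mouse dentate gyrus neurons grow more active over weeks and call it learning. But a strongly expressed, slow calcium indicator raises their excitability, possibly by buffering calcium. One tool hides a phenomenon and the other creates one, because both act on what they measure. Try that thought on cell migration.

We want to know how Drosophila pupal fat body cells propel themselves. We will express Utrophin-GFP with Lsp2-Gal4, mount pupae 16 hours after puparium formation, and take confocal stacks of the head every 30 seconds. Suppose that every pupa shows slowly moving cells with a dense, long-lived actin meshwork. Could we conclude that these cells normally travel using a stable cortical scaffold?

What do all those consistent movies have in common? Each contains a foreign protein attached to the structure being described. If attachment changes the structure, replication just reproduces the change. Our reporter stands where the calcium indicator stood, and the scaffold is our supposed learning. Utrophin-GFP does produce unusually stable meshwork in these cells and slows them, probably by hindering their contractile waves. We would be building a theory on an artefact.

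Unlike pacing, this tool cannot simply be switched off mid-recording, so we need new crosses. Don't settle for GMA-GFP because others have used it here and its pictures lack these abnormalities. It changes speed as well. Choose LifeAct-GFP, which has no significant effect on speed with this driver. Compare nuclear mCherry tracks with and without it, then image actin for 20 minutes, looking for roughly two waves per cell and a shifting meshwork over only part of the cortex.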